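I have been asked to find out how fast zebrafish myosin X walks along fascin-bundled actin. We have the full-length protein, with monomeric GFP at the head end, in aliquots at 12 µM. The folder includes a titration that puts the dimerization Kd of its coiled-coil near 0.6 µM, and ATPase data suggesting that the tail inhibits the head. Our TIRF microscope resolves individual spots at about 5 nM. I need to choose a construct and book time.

The usual move is to calculate dimerization at 5 nM and order a zipper fusion, but that assumes equilibrium, which a sample diluted seconds ago may not have reached. With monomer M = (Kd/4)(√(1 + 8C/Kd) − 1) at total chain concentration C, I get under 2% dimer in the chamber and 85% in the aliquot. The fall from one to the other depends on the off-rate. Kd does not give me that, and a guess is too uncertain to cancel anything. Tail inhibition is no veto either, because I only need an active minority.

So I will try the native protein, without cargo. I will keep it at 12 µM, finish the chamber first, dilute to 5 nM and load at once. Every chamber gets its own dilution.

This handling gives usable runs with full-length myosin X, though slow dissociation is an unproven explanation and our fish version could separate too quickly. I will count runs per actin length per minute in unbleached fields as the dilution ages. Fewer runs from a sample left diluted before loading would support carryover.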